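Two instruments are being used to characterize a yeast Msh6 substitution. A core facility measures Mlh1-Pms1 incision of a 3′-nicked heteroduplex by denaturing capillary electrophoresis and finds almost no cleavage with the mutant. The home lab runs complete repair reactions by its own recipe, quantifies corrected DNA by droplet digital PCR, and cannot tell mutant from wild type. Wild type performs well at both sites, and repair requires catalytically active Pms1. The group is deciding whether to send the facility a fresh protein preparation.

**1. What should be checked before anyone purifies more protein?**

Check how much salt each reaction actually contained. For every stage, multiply each ingredient's salt concentration by its volume, add the products, and divide by the volume of the mixture. Protein stocks alone may supply tens of millimolar.

A gap as small as 100 versus 140 mM KCl can separate apparently normal function from severely impaired endonuclease activation. Both instruments could therefore be right. The requirement for active Pms1 settles nothing, since repair under forgiving conditions still uses that enzyme.

**2. How can the two measurements be made comparable?**

Give both assays the same pair of totals, 100 and 140 mM KCl, with wild type beside the mutant throughout. Should wild type lose activity at the upper value, step down to the highest value at which it does not.

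Begin each reaction with ten minutes at 30 °C containing substrate, Msh2-Msh6, Mlh1-Pms1, RFC, PCNA, ATP, 4–5 mM magnesium and 0.5 mM manganese. For the droplet readout, supply the remaining proteins and allow two hours. Titrate Exo1 from about 0.2 nM per 5 nM DNA until leaving out Mlh1-Pms1 nearly eliminates repair. For the capillary readout, withhold Exo1, RPA and polymerase, stop at thirty minutes, and quantify cleavage of the nicked strand.

Perform at least three experiments, and label every value of (mutant − background)/(wild type − background) with its salt concentration.

**3. Which outcome would explain the disagreement?**

Look for a reversal in both directions. Added salt should reduce the mutant's relative repair, and reduced salt should restore its incision. That pattern identifies a salt-sensitive activation defect. Some gap may remain because long repair incubations can understate partial defects. If nothing reverses, examining the preparation becomes reasonable.

These concentrations rest on little evidence, so other mutants may need a different range. Any claim of proficiency also needs a genetic test.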